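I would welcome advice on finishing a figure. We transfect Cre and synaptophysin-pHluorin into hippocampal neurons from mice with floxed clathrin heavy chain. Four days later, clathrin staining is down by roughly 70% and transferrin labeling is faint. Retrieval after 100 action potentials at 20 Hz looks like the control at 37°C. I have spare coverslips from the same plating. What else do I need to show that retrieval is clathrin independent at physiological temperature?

Roughly 30% of the clathrin is still there, which is enough to expect normal retrieval even if it depends on clathrin. Transferrin uptake gives way much earlier. Retrieval can hold with a quarter remaining and then collapse at about an eighth, and you cannot count on 37°C to bypass that requirement.

Use the spare coverslips daily until staining shows at least 90% loss. Calculate the remainder as background-subtracted somatic signal in Cre cells divided by that in untransfected neighbors. On the same days, measure transferrin uptake and retrieval. Scale traces as (F − baseline)/(peak − baseline) and report the initial slope in percent per second, because flat traces give unreliable time constants. Make your figure a plot of both readouts against remaining clathrin.

If retrieval stalls, test wild-type rescue, confirm that other endocytic proteins are unchanged, and check that external acid quenches the stranded signal. If it never stalls, report tolerance down to your lowest measured level. Labs disagree on this question, so let your curve test these thresholds.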